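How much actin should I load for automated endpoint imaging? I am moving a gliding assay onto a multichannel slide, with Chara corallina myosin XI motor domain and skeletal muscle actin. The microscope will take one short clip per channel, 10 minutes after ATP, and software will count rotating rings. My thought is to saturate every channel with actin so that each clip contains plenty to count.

Saturating the channels could leave your software almost nothing to find. Dense actin favours streams, and the few rings take two to three times longer to develop, so your clips would come too early.

Begin with 2.4 µM actin and aim for about 15 filaments/µm². Confirm that coverage in the new channels by including a few labelled filaments and dividing their count by both the imaged area and the fraction labelled. Keep the 10-minute endpoint, and reduce the actin wherever channels go on streaming.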